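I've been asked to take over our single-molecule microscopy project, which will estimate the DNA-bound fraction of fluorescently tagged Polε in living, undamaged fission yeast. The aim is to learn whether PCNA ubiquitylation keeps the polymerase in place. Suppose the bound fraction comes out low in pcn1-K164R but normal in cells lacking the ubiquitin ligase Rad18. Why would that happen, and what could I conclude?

That is how these mutants behave in undamaged fission yeast. K164R has less Polε on DNA and slower bulk replication, while rad18Δ has neither problem. Deleting the SUMO ligase Pli1 doesn't detectably reduce bound Polε either. Using a microscope changes none of the genetics, so imaging only wild type and K164R would have me overselling Rad18-dependent ubiquitylation.

My best guess at the reason is that the altered PCNA simply works less well, though modifications at that lysine might instead back each other up. I can use the same design in either case.

Other groups' results are not uniform, so I need to see the pattern in our strains. I'll put the same Polε tag into wild type, K164R, rad18Δ and rad18Δ K164R, plus pli1Δ to cover Pli1-dependent SUMOylation. I'll image independent cultures with identical settings. I also need to score entry into S phase apart from progress through it, so that I compare cells at equivalent stages.

For each mutant, I'll subtract its bound fraction from the wild-type value. Only the decrease present in both single mutants goes down to Rad18-dependent PCNA ubiquitylation, and then only if the double has lost no more than K164R.

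Should all three drop equally, with the signal still clear of the detection floor, I can let K164R represent the pathway in this assay. Should none drop, I'll need a more sensitive readout before ruling anything out, because Rad18 loss reduces DNA-bound PCNA, increases single-stranded gaps and delays late regions. To see that delay, I would sequence a BrdU series, fit curves to 300 bp bins and compare relative timing at 25%, 50% and 75% of total replication.

And if I get the split I imagined, with the double resembling K164R, the images won't have told me its cause. I'll write up the K164R decrease as unexplained and draw my conclusion about Rad18-dependent ubiquitylation from rad18Δ.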